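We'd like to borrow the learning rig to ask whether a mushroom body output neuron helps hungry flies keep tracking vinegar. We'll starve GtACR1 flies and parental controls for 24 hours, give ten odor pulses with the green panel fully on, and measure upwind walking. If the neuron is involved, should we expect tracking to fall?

It may, but your prediction treats the heaviest disturbance as the one surest to reveal a role. When a signal passes through loops before reaching the readout, a larger disturbance can produce a smaller visible change.

Your fully lit panel acts on just such circuitry. In reversal learning, certain output neurons have silencing effects at low illumination that are absent at maximum. That observation is narrow and unexplained, and I can only suspect that it extends to food seeking. If so, tracking could look normal and you would wrongly rule out your neuron.

Treat normal tracking at full brightness as an open question until you've tried less light. Run separate flies at 1, 5, 20 and 100 percent, with parental controls at each, illuminating only during odor. Measure irradiance at the fly, and check walking without vinegar so that sluggishness isn't mistaken for lost interest. Plot experimental minus control with confidence intervals across the series, and repeat whichever dose shows an effect in a new cohort.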